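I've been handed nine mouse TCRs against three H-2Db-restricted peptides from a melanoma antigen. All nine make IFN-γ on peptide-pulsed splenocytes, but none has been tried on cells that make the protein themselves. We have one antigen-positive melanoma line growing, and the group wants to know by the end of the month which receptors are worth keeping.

Our line could miss a good receptor through low antigen, modest avidity or cell background. That trap is known from one hepatitis B epitope, so I'll check for it here. From the first run, I'll use two unrelated H-2Db-positive backgrounds expressing the full-length protein, including low and high expressers and antigen-negative counterparts, and measure IFN-γ and killing. I'll reject a TCR for nonrecognition only where another TCR against the same epitope responds specifically. If a whole epitope is silent, I'll both raise expression and change background.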